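A fly geneticist would naturally assume that a gene is working if a transposon has left it cleanly and the local PCR product is the usual length. Yet such a line can make no detectable protein, possibly owing to a small change in a remote control region. Screening for the customary sign of a thing loses the cases that come without it.

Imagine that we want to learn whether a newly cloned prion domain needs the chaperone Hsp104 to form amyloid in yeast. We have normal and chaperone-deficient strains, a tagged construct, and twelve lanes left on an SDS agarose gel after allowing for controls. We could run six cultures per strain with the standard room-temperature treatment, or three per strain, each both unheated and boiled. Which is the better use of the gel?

The first design stakes everything on one customary sign, the unheated smear. Like PCR sizing, it will miss an exception however often it is repeated. A strain holding amyloid that never entered the gel would be our normal-looking fly, and we might announce a chaperone requirement that does not exist.

Whether this domain behaves so is unknown, but there is limited precedent. Some amyloids appear as smears only after boiling, probably because heat fragments very large assemblies, and boiling need not dissolve them fully.

Choose the paired design. Give the aliquots seven minutes in 1% SDS, one at room temperature and one in boiling water, with a heat-sensitive amyloid to verify heating. Treat a polymer smear in either lane as evidence of amyloid, even without collapse to monomer, and seek thioflavin T staining in cells before comparing the strains.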